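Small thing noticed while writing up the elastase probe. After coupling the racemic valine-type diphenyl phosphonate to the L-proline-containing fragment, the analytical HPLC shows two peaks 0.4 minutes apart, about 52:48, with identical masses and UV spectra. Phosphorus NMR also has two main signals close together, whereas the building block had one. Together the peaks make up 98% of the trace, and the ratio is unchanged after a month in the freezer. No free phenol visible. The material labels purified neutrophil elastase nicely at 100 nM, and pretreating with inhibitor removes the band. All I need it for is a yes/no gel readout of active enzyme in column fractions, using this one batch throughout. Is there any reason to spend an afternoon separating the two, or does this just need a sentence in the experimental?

It just needs a sentence. Coupling a racemic phosphonate to an L-proline fragment gives two diastereomers, which fits your HPLC and NMR. One probably does most of the labelling, but that doesn't matter for a yes/no readout with a single batch, and your competition control already supports active-site labelling.

You could write: "The probe was obtained and used as an approximately 52:48 mixture of diastereomers, epimeric at the carbon alpha to phosphorus (98% combined purity by HPLC)." List both retention times and phosphorus shifts, and state that concentrations refer to total probe.

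Carry on at 100 nM, with a lane of purified elastase on each gel so you can trust the negative fractions.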